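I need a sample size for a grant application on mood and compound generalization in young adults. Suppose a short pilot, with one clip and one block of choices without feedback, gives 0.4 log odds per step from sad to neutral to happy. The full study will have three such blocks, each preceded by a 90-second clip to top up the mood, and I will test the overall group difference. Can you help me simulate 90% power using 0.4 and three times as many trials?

Your 0.4 would be a first-block effect. In this task, repeated clips sustain ratings while their effect on choices fades, so pooling three blocks loses roughly a third to a half. Assuming 0.4 throughout would leave you underpowered.

Simulate the effect as 0.4 × λ^block, with blocks coded 0, 1 and 2. The rate is uncertain, so run λ = 0.4 and 0.6. Analyze each simulated dataset by mixed-effects logistic regression with group, block and their interaction. Request the larger of the two samples that give 90% power for the group coefficient, your first-block effect.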